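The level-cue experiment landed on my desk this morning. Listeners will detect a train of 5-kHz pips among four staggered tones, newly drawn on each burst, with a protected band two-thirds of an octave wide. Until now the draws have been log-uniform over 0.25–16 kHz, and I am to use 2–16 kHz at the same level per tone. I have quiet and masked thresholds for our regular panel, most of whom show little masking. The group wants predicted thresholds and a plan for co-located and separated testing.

My first instinct is to work out density. The usable width drops from 5.33 to 2.33 octaves, so nearby energy grows by 10 log10(5.33/2.33), or about 3.6 dB. But our panel does well because the pips stand apart from widely scattered tones. With everything inside three octaves around the signal, that easy separation may largely vanish. I should expect something nearer 20 dB, as though the protected band were no longer there. Perhaps closer neighbors are more confusable, though that explanation is unproven.

First I will convert everyone's thresholds to decibels above quiet. My best listeners have the furthest to fall, and the few who already struggle may hardly move, so the spread will probably tighten.

Next comes the measurement my forecast depends on. I will put all four tones within a third of an octave of 5 kHz, leaving level and timing alone. Each person's threshold in that energetic reference becomes my initial prediction for the narrow, co-located condition. Until then, I will lift staircase starts and ceilings by about 20 dB, after checking that the output stays clean and safe.

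That allowance has only modest support, and practice or listener differences could account for some of it. I will check it by interleaving the two ranges in the same people. Adding a broad condition with nine tones will closely match the narrow condition's 1.7 tones per octave, helping me tell range from density. If we later freeze frequencies across bursts, I will expect stronger baseline masking and a smaller shift.

For spatial release, each range gets its own subtraction of separated from co-located threshold. Before interpreting a small value, I will see whether that listener was already close to quiet, with nothing much to gain. The narrow range should leave far more masking to remove, but I will not promise a large benefit, since high-frequency maskers can remain effective even after separation.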